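You might read an MRI map of grey matter blood flow as showing just that. But the scan tracks magnetically labelled water, and some enters the cerebrospinal fluid. The usual model allows that fluid no signal, so it awards the extra to the adjacent cortex, and flow comes out too high.

Now take a strongly favoured yeast mutant spreading through a continuous culture. A model with tidy, separate generations can trace its rise while exaggerating how often it arises. We don't know which simplification is most responsible. In both examples, the adjustable part of a model pays for errors in the rigid part.

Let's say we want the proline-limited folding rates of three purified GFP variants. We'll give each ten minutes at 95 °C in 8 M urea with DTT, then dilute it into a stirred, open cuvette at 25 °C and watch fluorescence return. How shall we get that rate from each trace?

Our rigid part would be the assumption that everything we see is folding. Any other process would then end up inside a folding parameter. Our counterpart of the overlooked fluid is probably immature protein, which refolds and then matures, and our counterpart of the mutation rate is the proline rate. Pick the slowest phase for that, and in GFP you can be eightfold too low.

You have to know that maturation can contribute 10–20% of recovery even when nobody has reduced the chromophore. So measure it for each variant: denature with 5 mM dithionite, dilute into aerated buffer without it, and fit the reoxidation. Follow ordinary refolding for five maturation half-times and fit three free exponentials. For GFP, expect about 1.5, 0.15 and 0.02 per minute. If the third matches reoxidation, leave it out of your folding fractions and report the second as proline-limited.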